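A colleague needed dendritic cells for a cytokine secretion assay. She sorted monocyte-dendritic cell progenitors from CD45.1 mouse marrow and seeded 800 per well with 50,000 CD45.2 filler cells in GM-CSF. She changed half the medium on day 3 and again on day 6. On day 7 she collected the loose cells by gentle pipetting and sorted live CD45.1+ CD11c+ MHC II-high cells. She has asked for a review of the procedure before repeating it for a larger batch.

Her procedure is sound, and she should repeat it on the same schedule. A one-week harvest causes trouble when a GM-CSF culture starts from granulocyte-monocyte progenitors or from similarly slow FLT3-negative common myeloid progenitors. Their dendritic cells peak after the second week, which calls for a three-week culture. She started from monocyte-dendritic cell progenitors, whose dendritic cells peak by about day 7. Waiting another fortnight would take her past that peak and give her older cells with a different phenotype.

The handling is also appropriate. Gentle pipetting leaves adherent macrophages on the plastic, the CD45.1 gate removes filler-derived cells, and the MHC II-high gate excludes intermediate precursors. If she stains for CD32b, mostly negative cells are what she should expect at this age.

To size the larger batch, she can calculate yield per well as live cells × donor fraction × dendritic cell fraction among donor cells. She should then add wells at the same density, allow for sorting losses and harvest on day 7 again.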